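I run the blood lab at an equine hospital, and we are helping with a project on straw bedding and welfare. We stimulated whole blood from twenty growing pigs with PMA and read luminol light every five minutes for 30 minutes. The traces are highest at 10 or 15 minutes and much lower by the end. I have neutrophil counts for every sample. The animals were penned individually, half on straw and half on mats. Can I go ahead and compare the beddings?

Yes, you can. Half an hour is too short when the light is still climbing at the end, as expected with horse blood, which peaks at around 50–60 minutes with about 0.9 µM PMA at 37.5 °C and needs at least 90 minutes. Your samples come from pigs, and they rose and fell within the recording, so your window is suitable.

Divide each reading by its sample's neutrophil count. Then compare the bedding groups across the whole curve, using a mixed model with a random intercept per pig and autoregressive errors.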